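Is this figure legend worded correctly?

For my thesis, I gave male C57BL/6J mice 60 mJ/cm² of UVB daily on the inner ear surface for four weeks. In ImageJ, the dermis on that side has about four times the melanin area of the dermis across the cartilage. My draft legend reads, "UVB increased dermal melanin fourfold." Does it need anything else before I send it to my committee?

So far you can claim only a fourfold asymmetry. Your denominator may have shrunk, because shaded dermis can lose melanin during this treatment. Starting from equal values, 60% up and 60% down gives fourfold with an unchanged total.

Process matched sham-irradiated ears together with yours and obtain each animal's melanin area per millimeter. Then express the inner face, outer face and their sum relative to the same measurements in shams, with confidence intervals. Reserve "net increase" for a higher sum. The loss has not been widely replicated, so let your outer-face comparison decide whether it occurred.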